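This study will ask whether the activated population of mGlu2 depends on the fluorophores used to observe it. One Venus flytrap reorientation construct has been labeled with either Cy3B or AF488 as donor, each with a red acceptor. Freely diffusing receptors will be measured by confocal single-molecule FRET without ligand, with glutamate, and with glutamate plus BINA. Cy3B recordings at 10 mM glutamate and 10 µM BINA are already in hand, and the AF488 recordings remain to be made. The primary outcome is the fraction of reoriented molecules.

The BINA dose will be set by excitation wavelength, at 1 µM for AF488 and 10 µM for Cy3B. Identical doses might appear to be the fairer design, but BINA elevates fluorescent background under 488 nm illumination and would compromise burst detection in one arm only. In saturating glutamate, 1 µM is expected to give full reorientation while bursts remain separable from noise.

First, AF488 samples will contain 30 to 100 pM receptor in pH 7.4 buffered saline with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Glutamate, where present, will be 10 mM. BINA will come from a stock at one tenth the original strength, so both arms receive equal solvent.

Second, blanks lacking protein will be acquired with and without ligands at measurement power, because the evidence for this background is qualitative and comes from one instrument. The burst search will use a maximum interphoton time of 0.16 ms, implying a threshold near 6 kHz. Acquisition will proceed only if the blanks fall well short of that rate.

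Third, each channel and ligand condition will receive its own correction, calculated as corrected counts = raw counts − background rate × burst duration. Otherwise, donor-channel background would understate efficiency and overstate stoichiometry. Correction will not substitute for the reduced dose, since undetected bursts are unrecoverable.

Fourth, saturation will be verified by measuring the Cy3B construct in glutamate at both BINA doses. The active fractions must agree within replicate uncertainty. Domain closure will not serve as the control, because it is largely complete with glutamate alone and would look similar even if BINA were insufficient. Any change of agonist, detergent or variant will trigger a new check. If no concentration passes both the blank and saturation criteria, a redder donor will replace AF488.

Finally, the arms will be compared by fitted state populations, because efficiencies depend on the dye pair. Every reported population will be accompanied by its BINA concentration.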